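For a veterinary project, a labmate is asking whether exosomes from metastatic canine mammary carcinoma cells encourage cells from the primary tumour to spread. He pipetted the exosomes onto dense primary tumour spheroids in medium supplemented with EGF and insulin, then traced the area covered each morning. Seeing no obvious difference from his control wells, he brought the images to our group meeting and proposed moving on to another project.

First reduce the primary cells' own exosome release, then see whether the metastatic exosomes restore spreading. Home-made vesicles and medium supplements could already be supplying all the stimulus these cells can use. He should titrate GW4869 to a non-toxic dose, verify that secretion per cell drops, and keep the drug present. Inhibited and DMSO-matched spheroids should each receive either exosomes or plain liposomes. Greater outgrowth with exosomes among the inhibited spheroids would show that they support migration when the local supply is short. The approach has limited backing, so its usefulness in dog cells needs this direct check.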